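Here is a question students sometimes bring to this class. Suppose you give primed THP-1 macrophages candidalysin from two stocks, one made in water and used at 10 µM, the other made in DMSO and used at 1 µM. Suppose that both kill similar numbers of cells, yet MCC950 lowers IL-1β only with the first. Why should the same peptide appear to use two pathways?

Water leaves the peptide in microparticles, and that insoluble material carries most of its activity, including the NLRP3-dependent release. DMSO gives a particle-free preparation, about tenfold more cytotoxic, which at 1 µM doesn't need NLRP3. Why the particles engage NLRP3 is still open. They may act like engulfed crystals, or they may deliver concentrated toxin that really activates it. Labs also get differing results, so inspect your own lot and confirm its MCC950 response. To study dissolved peptide, make your stock in neat DMSO and work near 1 µM.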